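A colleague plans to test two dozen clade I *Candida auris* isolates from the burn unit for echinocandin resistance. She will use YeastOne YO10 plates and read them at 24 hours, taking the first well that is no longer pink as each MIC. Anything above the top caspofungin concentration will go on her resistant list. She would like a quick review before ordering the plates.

Her list would probably include about a third of her *FKS1* wild types, which turn every caspofungin well pink despite low reference MICs. Simply discarding those results won't do, because mutants give the same appearance. She should read these rows at the lowest concentration reducing growth about 50% against the drug-free control. She should also read anidulafungin and micafungin by color for all isolates, suspecting a mutant whenever either exceeds 0.25 mg/L. How well this travels between laboratories is unsettled. I recommend making both changes and trying them on sequenced isolates first.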